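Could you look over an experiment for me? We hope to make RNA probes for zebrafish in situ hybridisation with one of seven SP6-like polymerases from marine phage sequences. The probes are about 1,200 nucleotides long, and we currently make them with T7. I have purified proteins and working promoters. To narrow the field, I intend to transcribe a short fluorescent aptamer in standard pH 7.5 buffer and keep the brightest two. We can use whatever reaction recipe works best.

I would double the screen by adding pH 6.5. Certain mined relatives of SP6 and T7 produce about two to six times the aptamer fluorescence there that they do at 7.5. Going only as low as 7 misses most of the effect.

First, assay all seven at both values, with T7 for comparison. Avoid relying on Tris at 6.5, where it buffers badly. Keep the two enzymes whose better reading is highest.

Next, move to a real probe template, because the gain is known for short-aptamer fluorescence and may not carry over to your probes. Set up paired reactions at measured pH 6.5 and 7.5 in the same buffer. You could start with Bis-Tris propane, which spans both, and adjust from there. Run equal volumes on a denaturing gel next to your current T7 reaction and compare the full-length bands.

On mRNA-length templates, these enzymes yield less even at 6.5 than T7 does at 7.5. If probe yield is your priority, carry on with T7 and switch only when a candidate's full-length band equals it.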